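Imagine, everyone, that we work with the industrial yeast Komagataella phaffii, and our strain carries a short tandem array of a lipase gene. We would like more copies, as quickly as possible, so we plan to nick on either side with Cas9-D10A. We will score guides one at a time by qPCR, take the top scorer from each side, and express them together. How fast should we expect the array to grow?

Each of those scores arises in cells nicked on just one side. You count the copies gained and divide by generations. That need not tell you how well the guide nicks, and it leaves out what happens when a second guide joins in.

At the native CUP1 array of budding yeast, the omission matters. Two strong guides can deliver less than their sum, while a strong one with a moderate partner can be two to three times as fast as that duo. Even a nearly idle partner can help. The credit goes to the particular pair, with its sequences and nick positions.

In our lipase strain, this is a risk to check, since weaker partners don't win at every array even in budding yeast. So we get our forecast by measuring. In the finished production strain, we put our best guide with the strongest guide from the other side, and separately with one or two weaker ones. We add single-guide and non-targeting controls and induce triplicates for three days. Whichever pair adds the most copies per generation is the one we use.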